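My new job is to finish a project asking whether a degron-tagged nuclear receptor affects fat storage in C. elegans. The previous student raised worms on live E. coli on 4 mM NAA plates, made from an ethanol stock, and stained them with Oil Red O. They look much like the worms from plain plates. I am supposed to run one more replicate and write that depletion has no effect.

Repeating this recipe would not make the negative trustworthy. Fat reflects diet, and at 4 mM both NAA and IAA in ethanol may leave less food than K-NAA in water, possibly masking a change. The evidence is only qualitative, so I will check my own lawns and equalize food if necessary.

Phenotypes can also differ between K-NAA and IAA, with neither reliably better. I will stain tagged and untagged worms on each, starting at 1 mM, against plain and ethanol-matched plates respectively. I will write "no detectable effect" only if both agree and the receptor is demonstrably depleted.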